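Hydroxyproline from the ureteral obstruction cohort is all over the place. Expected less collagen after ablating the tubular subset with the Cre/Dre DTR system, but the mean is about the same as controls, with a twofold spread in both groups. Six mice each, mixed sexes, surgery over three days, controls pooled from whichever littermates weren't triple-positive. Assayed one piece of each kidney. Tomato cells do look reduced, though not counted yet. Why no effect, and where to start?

Most likely the experiment is too noisy to show an effect, so this is not yet a negative result. With six mice and a twofold spread, you could easily miss a 20 to 30% reduction. Single pieces are the first suspect, because obstructed kidneys vary in their proportions of cortex, medulla and collagen-rich pelvis. Sex, surgery day and mixed control genotypes add more variation.

Start by counting Tomato cells blind against toxin-free triple-positives, and check an endogenous subset marker, since unrecombined cells escape both label and toxin. Poor depletion means fixing recombination or dosing first. Meanwhile, plot hydroxyproline by sex, surgery day and genotype, and check that each kidney was hydronephrotic and each control received toxin.

Then powder and mix the remaining tissue, hydrolyse duplicate 10 mg portions in 6 M HCl at 110 °C overnight, and run everything together. Normalise to dry weight or protein, because retained fluid distorts wet weight. Obstructed kidneys should clearly exceed contralateral ones. Cross-check with picrosirius red on whole sections.

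Next time, use one control genotype, preferably the broader driver plus DTR, given the same toxin and any tamoxifen. That driver leaves its whole lineage behind one stop, so if the stop leaks, repeated toxin could add fibrosis that other controls escape, masking some benefit. Tubular injury in that genotype's contralateral kidneys would be a clue. Balance sex and surgery day, and homogenise a consistent half kidney. Calculate numbers from your variance, expecting perhaps 10 to 15 per group. If depletion is good and tighter measurements still match, the subset may contribute little, or injury from ablation may offset the benefit.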